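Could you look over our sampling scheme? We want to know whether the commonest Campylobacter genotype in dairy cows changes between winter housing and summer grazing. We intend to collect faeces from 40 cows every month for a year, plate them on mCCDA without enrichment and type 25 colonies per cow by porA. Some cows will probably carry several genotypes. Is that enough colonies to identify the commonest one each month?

Most people would start by tallying colonies and calling the winner dominant. In mixed chicken gut samples, however, dozens of picks often miss abundant types growing on the same plate, and the sole type picked can represent just a fifth of direct reads. I cannot say how far that carries over to your cows, but it could hide a seasonal change or create a false one.

Extract DNA straight from the faeces and deep-sequence the porA short variable region. Remove chimeras, sequences with stop codons and variants with ten or fewer reads overall, then compare months at equal depth.

On about five initial samples, also type your 25 colonies, then harvest and sequence everything on the plate to see what grew. Random picks miss a type at frequency p with probability (1 − p)^25, about 0.4% for a type at 20%. If abundant types go missing more often than predicted, drop the colony tallies.

Build your seasonal curves from the direct reads, and pick colonies for the isolates you want to keep.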